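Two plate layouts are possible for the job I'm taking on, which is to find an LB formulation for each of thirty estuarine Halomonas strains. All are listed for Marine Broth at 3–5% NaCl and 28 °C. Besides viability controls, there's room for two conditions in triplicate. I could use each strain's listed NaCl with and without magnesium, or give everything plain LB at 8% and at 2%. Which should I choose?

The first layout treats a value from the old medium as fixed in the new one. If a requirement depends on the rest of the mixture, both conditions can inherit the same wrong setting. For unexplained reasons, Halomonas often needs more NaCl in LB, so I could get two negatives and wrongly assign a strain to special medium. Magnesium might work, but I have no evidence that it does.

I'll take the second layout. Failure at the marine NaCl level doesn't prove that a nutrient is absent, and 8% alone usually overcomes it. My default will contain 80 g total NaCl per litre and my fallback 20 g, including the salt in the powder. I'll preculture in each, allowing 14 days from frozen, then start curves at OD600 0.05 and choose by both rate and maximum density. Strains failing both get a try at their listed NaCl before I investigate supplements.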